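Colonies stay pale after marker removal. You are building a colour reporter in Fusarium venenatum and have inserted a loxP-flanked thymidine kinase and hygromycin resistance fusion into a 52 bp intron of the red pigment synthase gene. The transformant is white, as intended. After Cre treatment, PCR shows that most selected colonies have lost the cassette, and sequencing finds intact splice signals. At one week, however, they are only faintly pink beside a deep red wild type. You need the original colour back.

**Likely cause.** Cre leaves a 34 bp loxP site plus any cloning sequence outside the two sites. In such a short intron, this scar can substantially impair the gene even with the donor, branch point and acceptor preserved. Its inverted repeats may form a hairpin that hinders splicing, although that explanation is untested. Counting only fully red colonies will undercount excision.

**Remedy.** Move the insertion upstream. The full cassette can silence the gene from either position, but a scar just before the start codon can be nearly harmless.

1. Starting from wild type, make the homology arms meet about 7 bp upstream of a well-supported start codon, deleting nothing.
2. Flank the marker with directly repeated loxP sites. Write out the excised allele, trim cloning remnants, and orient the scar so that it adds no start codon.
3. Purify a correctly targeted transformant and confirm that it is white.
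4. Treat its protoplasts with Cre protein and select on fluorodeoxyuridine. Try a final concentration of about 60 µg/L, adjusting it for your strain. Include a control without Cre, which should give far fewer colonies.
5. Genotype with two flanking primers and one inside the cassette, chosen to distinguish all three alleles. A true excisant gives the wild-type length plus the scar. An exactly wild-type product points to leftover wild-type nuclei, while excised and cassette bands together suggest mixed nuclei.
6. Grow several confirmed excisants beside the wild type and the white parent from equal inocula. Compare when colour appears and how deep it becomes, then set your scoring day and threshold.

**Limits.** This advice rests on visual scoring of one gene, and results from other labs are mixed. Long introns may tolerate the scar, and some genes may be sensitive upstream, so use step 6 to check your own locus.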